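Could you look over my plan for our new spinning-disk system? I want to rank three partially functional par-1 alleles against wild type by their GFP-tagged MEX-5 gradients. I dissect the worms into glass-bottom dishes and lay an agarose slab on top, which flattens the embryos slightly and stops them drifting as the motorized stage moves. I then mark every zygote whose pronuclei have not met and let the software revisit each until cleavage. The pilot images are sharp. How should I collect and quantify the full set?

The most important change is which embryos you mark. Your slab presses on some while they are still establishing polarity. Wild type usually tolerates that, but weak mutants may respond variably, which could scramble your ranking despite identical handling. Use embryos that polarized before dissection.

1. Set up the microscope and cut 2% agarose slabs before opening any worms.
2. Dissect in M9, add the slab straight away, and write down the time. This is when compression starts.
3. Survey the dish immediately in transmitted light, recording each zygote's stage and the time elapsed. Mark it only if the maternal pronucleus was already moving toward the paternal one when the slab went on, or if it was older but has not passed nuclear envelope breakdown. Two unmet pronuclei can also belong to a much younger embryo.
4. Skip anything younger or ambiguous, including embryos you reach too late to judge. Do not return once they have matured. If a dish yields nothing, make another.
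5. Finalize the positions before switching on the laser, using the same standard for all four strains.
6. Acquire the midplane at nuclear envelope breakdown, plus pronuclear meeting where possible. Analyze these separately, because weak gradients can fade in mitosis.
7. Average across a wide stripe down the long axis and scale position to embryo length. Take means A and P in fixed anterior and posterior windows, measure background B in untagged embryos, and compute (A − B)/(P − B).
8. Include par-1 RNAi embryos as a flat reference, which should read near one.
9. Graph the ratios by stage at slab placement. If the youngest accepted mutants are offset or more dispersed, set a later threshold for every strain and verify it with fresh embryos.

This advice derives from a practical observation in one phosphorylation-site mutant, with no reported effect size, direction or mechanism. To learn whether your alleles are sensitive, deliberately cover a separate group early and compare its mean and spread with the late group at the same landmark.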